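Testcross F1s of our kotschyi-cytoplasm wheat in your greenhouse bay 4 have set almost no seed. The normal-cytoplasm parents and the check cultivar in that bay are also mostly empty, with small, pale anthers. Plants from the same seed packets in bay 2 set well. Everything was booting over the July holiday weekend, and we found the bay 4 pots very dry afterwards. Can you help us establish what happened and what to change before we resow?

The likeliest cause is drought at booting, quite possibly combined with heat, in bay 4 over the holiday weekend. Pollen is going through meiosis around then, and a few days of stress can leave small, pale anthers and empty heads on plants that otherwise recover. The failure of the normal-cytoplasm parents and check means the kotschyi cytoplasm cannot explain the loss, and good set in bay 2 clears the seed. Please do not score restoration from bay 4.

The quickest way to separate the causes is to compare that weekend's temperature logs and watering records for the two bays, so request those now, before anything is overwritten. Similar temperatures with missed watering or a failed irrigation cycle would point to drought. Several hours above about 30°C in bay 4 alone, or unusually warm nights, would implicate cooling as well. If records are missing, put a shaded logger at head height in each bay for a week and run the drippers into cups. The timer, valve, vents, fans and cooling pads should all be tested. Good set on later tillers would also support a brief episode of stress.

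Before resowing, have any fault repaired and aim for about 20 to 24°C by day and 14 to 16°C at night. Use pots of at least two litres with automatic watering, and arrange a temperature alarm at about 28°C and a named person to check daily over weekends. Split each cross and its checks between bays, with two sowings about two weeks apart. If bay 4 cannot stay cool, use bay 2 or a growth room, or time booting for cooler weather.

You may not need to repeat everything, because the bay 2 plants can provide restoration scores if their heads were bagged before flowering. If F1 seed is short, water and feed any bay 4 plants that are still green and bag their new tillers for a provisional score, provided the checks recover too.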